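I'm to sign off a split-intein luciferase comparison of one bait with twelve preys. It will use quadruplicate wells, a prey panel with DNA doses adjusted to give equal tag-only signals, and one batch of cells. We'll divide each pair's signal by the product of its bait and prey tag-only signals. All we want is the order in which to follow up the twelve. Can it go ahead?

A normalised score makes me ask what the denominator is doing, since one that shifts out of step with the numerator can invent or erase differences. Lipid measurements suffer this when PIP2 is divided by its precursor, and a fall in the precursor masks a real loss.

The equivalent here is that background can rise far more slowly than the tag-only product. Across a wide expression range, division punishes abundant pairs, and I'd need to score against a log-log line through dozens of non-interacting pairs.

But reordering pairs requires their products to differ. With one bait and matched preys, ours are the same. Any overcorrection will apply equally to all twelve, and a fitted line would leave them in the same order. Order is all we need, so I'll approve the plan as written.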